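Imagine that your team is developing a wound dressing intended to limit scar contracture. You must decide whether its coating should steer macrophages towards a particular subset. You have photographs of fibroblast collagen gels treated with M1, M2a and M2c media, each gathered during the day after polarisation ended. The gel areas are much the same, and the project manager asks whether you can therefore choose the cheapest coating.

First measure what the macrophages secreted during polarisation itself. M1 cells release TNF-α, IL-1β and IL-18 early, and changing the medium at 24 hours can remove nearly all of that burst. Your gels may never have met the signals on which the coating decision depends.

So repeat the cultures in at least three independent batches. Harvest at 24 hours, spin the medium and store it at −80°C. Refeed without agents and harvest again at 48 hours. In both harvests, measure those three cytokines along with IL-8, MCP-1, TGF-β, IL-12 and the polarising cytokines. Consider IL-6 too, particularly for primary cells.

If the distinguishing cytokines persist, your existing comparison may stand. If they vanish, can you simply use the first harvest? No, because it contains the polarising agents, and LPS with IFN-γ affects compaction unaided. Instead, build a copy for each subset by putting recombinant factors into fresh medium at the mean early concentrations, leaving the agents out. Separately, incubate each subset's agents without cells for 24 hours to mimic their decay.

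Now give polymerised gels one of five treatments: plain medium, the first harvest, agents only, the copy, or the copy plus agents. Hold serum equal within comparisons. Test the copies at 2.5% and 10%, preferring the lower level because serum drives compaction and can hide differences. Photograph at 24, 48 and 72 hours, and calculate percentage compaction as 100 × (1 − area/initial area).

Does the copy plus agents behave like the first harvest? If it does not, suspect a missing factor or an incorrect active dose. If it does, compare the copies alone. Also compare the first harvest with agents only, to see whether carryover could explain its activity.

Take those results to your manager, with a caution. This approach has little testing beyond THP-1 cells and dermal fibroblasts, and the copies omit vesicles, lipids, unmeasured proteins and two-way signalling. Any coating you shortlist still needs testing itself.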